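When you measure intracellular cytokines by flow cytometry in a tissue that needs digesting, consider whether to stimulate before or after digestion. In mouse dura, immune cell viability is substantially better in tissue stimulated whole and then digested than in cells stimulated as a suspension. The order is a likely reason for the difference, though not an established one, and running both orders side by side will settle it.

One possible explanation is that cells stressed by digestion tolerate hours of PMA and ionomycin badly. Another is that digesting and filtering afterwards removes cells that died in culture, raising the live percentage without yielding more live cells.

Before a large experiment, run both orders on the same day on a few matched duras, with identical reagents, counting beads and unstimulated controls. The first protocol to try is the following, which gives measurable cytokine staining in dural CD4+ T cells. Dissect the dura from the skullcap and incubate it whole for 4 hours at 37°C and 5% CO₂ in RPMI with 10% fetal calf serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and either GolgiPlug or monensin at 1:1,000. Then digest it for 30 minutes at 37°C in 1 mL RPMI with 2% fetal calf serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I.

Before staining and counting, pool any cells left in the stimulation medium with the digested sample. Judge the result by absolute live CD4+ counts and cytokine signal as well as by percent viability. More live cells with at least equal signal favors stimulating whole. A higher live percentage with no more live cells suggests that dead cells were simply lost. Better survival with weaker signal may mean that less stimulant or secretion blocker reached the cells, or that cytokine escaped during digestion.

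The viability difference applies to mouse dural immune cells taken together. Don't assume that it carries over to a particular subset, to peptide stimulation, or to other digests, tissues or species.

The usual approach is still right when there is nothing to reorder. Dura for panels that need no stimulation can go straight to digestion, and samples that start as suspensions, such as blood, are stimulated that way.

For cytokine staining of mouse dura, stimulate whole and digest afterwards if your pilot gives more live cells without losing signal. If the results are similar, either order will do, and if the suspension does better, keep digesting first.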